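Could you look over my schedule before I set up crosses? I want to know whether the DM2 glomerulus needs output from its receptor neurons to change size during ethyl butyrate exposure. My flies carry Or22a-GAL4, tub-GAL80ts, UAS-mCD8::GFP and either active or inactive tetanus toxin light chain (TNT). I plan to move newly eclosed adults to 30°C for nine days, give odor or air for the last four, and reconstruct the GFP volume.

I would use older flies and a cooler, shorter induction. TNT can injure adult axons, particularly in young flies at high expression, so your schedule could change DM2 through damage. Inactive TNT cannot settle this, because it neither silences nor injures.

Rear the flies at 17°C and leave them there for about eight days after eclosion to make them less vulnerable. Then give four days at 27.5°C, which produces less toxin, with odor or air throughout. Dissect around day 12, treating both genotypes identically.

These values come from one neuron class and may leave some damage, so pilot a few ages, temperatures and durations. Score coded GFP images for beaded, fragmented or missing axons before measuring volumes. Image projection neuron odor responses too, and keep the mildest condition that blocks transmission.

For the odor effect, divide each volume by the air median of its own genotype. For silencing alone, compare raw volumes. Your answer will apply to mature flies, since this schedule misses plasticity restricted to early adulthood.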